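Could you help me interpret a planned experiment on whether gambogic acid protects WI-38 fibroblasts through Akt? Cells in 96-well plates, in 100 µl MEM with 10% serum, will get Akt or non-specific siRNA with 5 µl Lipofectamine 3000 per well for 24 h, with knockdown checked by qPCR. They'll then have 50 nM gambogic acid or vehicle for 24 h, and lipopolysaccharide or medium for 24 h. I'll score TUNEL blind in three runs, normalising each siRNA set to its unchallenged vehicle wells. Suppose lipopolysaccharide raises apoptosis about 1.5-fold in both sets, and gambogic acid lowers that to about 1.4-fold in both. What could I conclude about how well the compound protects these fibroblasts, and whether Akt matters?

The step that worries me is the transfection. A 96-well culture normally receives roughly 0.15 to 0.3 µl of Lipofectamine 3000, so 5 µl is about 15 to 30 times too much, and closer to a six-well dose. Standard protocols were largely optimised on robust, immortalised lines, and rely on cells tolerating some membrane damage and quickly replacing losses. WI-38 cells are slower-growing, finite-lifespan fibroblasts with less capacity to recover. Serum helps a little, but at about 5% reagent by volume I would expect substantial death and detachment, with stressed survivors that may respond differently to lipopolysaccharide.

Your controls would hide this. Both siRNA sets receive the lipid, normalisation sets each damaged baseline to one, and qPCR can still show knockdown in the survivors. The distortion could easily be large enough to matter. As an illustration, if lipid raised baseline apoptosis from 3% to 20%, a further ten points from lipopolysaccharide would read as 1.5-fold instead of more than fourfold. Your fall to 1.4-fold removes about a fifth of the induced excess, but cells already injured by lipid may be beyond rescue, and those that detach escape TUNEL scoring altogether.

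The Akt comparison has a further weakness. Lower mRNA at 24 hours does not establish loss of Akt protein when the compound is added, and with only 0.1-fold of protection in the control set, there is almost nothing for knockdown to abolish.

You could therefore conclude only that gambogic acid had little effect in cultures probably damaged by transfection. You could not conclude that it protects healthy WI-38 cells poorly, or that Akt is dispensable. Titrate the lipid over roughly 0.1 to 0.3 µl, confirm knockdown by blot, and include untransfected and lipid-only wells, reporting raw TUNEL percentages and cell counts. Establish protection in untransfected cells first, then ask whether Akt knockdown removes it.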